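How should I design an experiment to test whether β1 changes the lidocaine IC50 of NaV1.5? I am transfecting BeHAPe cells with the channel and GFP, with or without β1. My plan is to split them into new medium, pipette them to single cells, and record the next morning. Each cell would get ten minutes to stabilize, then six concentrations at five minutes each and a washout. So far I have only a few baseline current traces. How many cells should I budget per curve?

What stands out is that you plan to keep BeHAPe cells in bath solution for over 40 minutes. They hold good morphology there for only about 30, so your highest doses would coincide with deteriorating cells, and lost current could be mistaken for block.

Fit sealing, stabilization and drug application inside that half hour. Test one or two concentrations per cell, take a new dish each time, include time-matched vehicle controls, and pool the fractional block for fitting.

Your split also needs changing, or you may get no seals. New medium and pipetting shear make this line bleb, even with β1 restored. Collect IMDM with 10% serum from a culture kept for a week beyond confluence, and filter it at 0.22 µm. The day before recording, detach with Versene, rinse and suspend in that conditioned medium, and strain at once through 10 µm mesh with barely any pipetting. Seed thinly in the same medium.

These precautions help only partly, and no seal rate has been reported, so base your budget on a pilot day.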